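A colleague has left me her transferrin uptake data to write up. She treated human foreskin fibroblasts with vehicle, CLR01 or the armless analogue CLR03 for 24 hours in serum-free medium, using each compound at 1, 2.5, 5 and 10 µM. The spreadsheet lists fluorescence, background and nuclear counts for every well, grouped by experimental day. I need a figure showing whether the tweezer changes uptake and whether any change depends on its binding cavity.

My first question is whether CLR03 makes a fair reference at each dose. It stops being one when it damages cells, because its wells then dim for reasons unrelated to binding. For this cell type, medium and duration, that concern begins above roughly 16.7 µM. Her series ends at 10 µM, within the range expected to be tolerated for both compounds. I can use the ordinary dose-for-dose comparison and keep every point.

I will subtract background and divide each well by that day's vehicle mean. Since the tolerance figure rests on sparse evidence, my usual glance at the nuclear counts will also serve to confirm it for her batch. Then I will average the replicate wells within each day and calculate the difference between CLR01 and CLR03 at each concentration, with confidence intervals across days.

The figure will show both curves on one concentration axis, with vehicle at 100%. If the CLR01 curve moves while the CLR03 curve stays flat, I will write that the data support a cavity-dependent effect over the tested range.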